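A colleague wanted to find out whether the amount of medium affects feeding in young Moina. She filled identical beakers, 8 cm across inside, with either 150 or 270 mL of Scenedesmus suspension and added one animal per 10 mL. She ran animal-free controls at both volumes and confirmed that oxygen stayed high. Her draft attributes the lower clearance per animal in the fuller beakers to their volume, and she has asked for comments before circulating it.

Pouring more medium into the same beaker makes the water both larger in volume and taller in shape. Here, depth divided by diameter rose from about 0.37 to 0.67. In relatively taller water, Moina swim more slowly and clear less, probably because they spend longer climbing and resting and so meet less food. Her controls and oxygen readings cannot detect a change in the animals' behaviour.

The draft therefore cannot credit volume. Had she added the medium by widening the vessel, clearance might well have risen.

She should repeat the comparison at a fixed depth-to-diameter ratio r, choosing diameter D = (4V/(πr))^(1/3) and depth h = rD, in millilitres and centimetres. At r = 0.5, 150 mL needs a diameter of 7.3 cm and 270 mL needs 8.8 cm. About six grazed vessels and six controls per geometry would do, with animal size, stocking density, food and mixing kept equal.

This scaling has not been directly validated and still changes absolute depth, so she should ideally add a second ratio and test the volume-by-ratio interaction.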